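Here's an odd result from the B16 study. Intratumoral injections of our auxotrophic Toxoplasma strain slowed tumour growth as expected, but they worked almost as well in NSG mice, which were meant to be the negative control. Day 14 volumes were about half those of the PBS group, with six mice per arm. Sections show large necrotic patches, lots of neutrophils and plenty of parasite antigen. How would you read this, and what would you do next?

My best bet is that much of the early effect is innate. NSG mice lack T, B and NK cells but retain neutrophils and macrophages, and your sections fit inflammatory damage to the tumour and its vessels. Direct lysis comes next: auxotrophs still invade, and some multiply slowly in lymphocyte-deficient mice without reverting, probably on traces of host nutrient, which dying tissue might supply. The mechanism could therefore differ between hosts, and six per arm cannot establish equal efficacy.

Start with your existing blocks. Compare necrosis with size-matched PBS tumours, since B16 becomes necrotic anyway, and stain for Ly6G, CD31 and parasites. Antigen can be debris, so look for vacuoles containing four or more parasites. If you find them, plaque the stock and fresh tumour homogenate with and without supplement. Growth without it means reversion or contamination, so return to an early vial. Otherwise, titrate the supplement and count parasites per vacuole alongside a related auxotroph that NSG mice tolerate. Replication at much lower concentrations suggests rescue by host nutrient.

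Next, compare live parasites, heat-killed parasites and a mock host cell preparation in both hosts, with eight to ten per arm. Add anti-Ly6G and isotype arms to the live treatment, confirming depletion with an independent marker. If efficacy survives depletion, pursue lysis and macrophages.

Follow growth beyond day 14 where endpoints allow, ideally with an uninjected opposite flank tumour, where a T cell contribution should show most clearly. Check the NSG mice daily, since even a slowly replicating strain could become lethal.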